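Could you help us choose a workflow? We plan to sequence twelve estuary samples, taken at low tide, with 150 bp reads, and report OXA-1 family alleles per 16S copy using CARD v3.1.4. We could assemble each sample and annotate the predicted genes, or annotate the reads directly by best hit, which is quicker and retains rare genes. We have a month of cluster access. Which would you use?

What matters is whether the unit you classify is long enough to tell the references apart. When database entries overlap exactly, a short query scores the same against each, and keeping one hit turns that uncertainty into apparently definite, separate identifications.

CARD v3.1.4 lists OXA-4 at its full 831 bp, and also lists shorter stretches of the same sequence as OXA-33 and OXA-140. Direct annotation could divide one estuary gene among these and other family labels. Even the leading label might carry only half its abundance or less, and OXA-4 could look negligible.

Take the assembly route for naming. Compare each complete predicted gene with full-length references, and inspect reference coverage and runner-up hits, since a partial entry can match an assembled gene perfectly too. Map the reads back as nucleotides, check for even coverage and agreement at distinguishing positions, and count each read once against the full gene before normalising to 16S. Where a sample won't assemble, trace its read labels to the allele containing them. Report plentiful OXA-33 and OXA-140 hits as one gene, probably OXA-4, without defaulting to OXA-1.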